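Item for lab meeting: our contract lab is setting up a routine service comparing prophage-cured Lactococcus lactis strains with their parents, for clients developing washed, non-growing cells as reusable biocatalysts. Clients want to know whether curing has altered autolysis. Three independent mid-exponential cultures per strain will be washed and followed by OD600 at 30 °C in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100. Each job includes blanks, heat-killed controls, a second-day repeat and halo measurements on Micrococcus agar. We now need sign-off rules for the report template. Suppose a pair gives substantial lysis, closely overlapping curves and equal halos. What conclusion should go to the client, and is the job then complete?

The first step is to establish what the matching results measure. Substantial lysis shows that the assay worked, blanks and heat-killed controls address optical drift and nonenzymatic clearing, and independent cultures with a second-day repeat make a large chance agreement unlikely. The pair can reasonably be called similar under these conditions.

The next step is to compare those conditions with the client's. Triton disrupts the membrane and collapses its energization, unleashing the wall hydrolases already present. In L. lactis, the resulting lysis is largely due to the chromosomal autolysin AcmA, which also dominates halos on Micrococcus agar. The two readouts therefore mostly report on the same enzyme, one that curing would not ordinarily remove, so their agreement adds little independent reassurance.

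A prophage can affect lysis by a different route. Its endolysin normally reaches the wall only when a holin opens the membrane, following spontaneous or stress-induced expression in some of the cells. Detergent bypasses that control, halts further expression and drives rapid lysis in both strains. A parent could thus lose appreciably more cells than its cured derivative over days in ordinary buffer while giving an identical Triton curve. Starvation limits new phage protein synthesis, which may keep the difference small, but cells can carry lysis proteins over from growth, and biocatalysts supplied with substrate may remain metabolically active. Since slow loss of intact cells is what matters for reuse, this possibility cannot be dismissed, and repeating the same assays would not expose it.

Reporting unchanged autolysis would therefore carry a real risk of misleading the client. The report should state that no difference was detected in Triton-induced lysis or halo-forming activity, and that spontaneous autolysis remains untested. The job is not complete until the same pair has been compared as washed cells without detergent, in the client's working buffer and over the intended period of use, with release of a cytoplasmic enzyme such as PepX measured alongside OD600.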